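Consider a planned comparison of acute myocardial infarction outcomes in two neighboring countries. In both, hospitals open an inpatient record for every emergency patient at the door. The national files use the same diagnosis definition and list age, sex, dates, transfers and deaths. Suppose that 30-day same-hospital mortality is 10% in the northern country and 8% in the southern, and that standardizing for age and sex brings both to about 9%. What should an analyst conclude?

The usual approach is to divide inpatient deaths by inpatient cases, and its flaw is that it sees only people who have an inpatient record. Where patients can die in the emergency department before that record exists, mortality is understated. U.S. heart attack data omit such deaths and German data count them, so a direct comparison of those countries is biased against Germany.

In this example, both countries open the record at the door. Even a patient who dies within minutes enters the numerator and the denominator. The two systems capture early deaths alike, and the flaw does not arise. There is nothing to add from emergency files, while dropping same-day stays would sacrifice many deaths and could obscure real differences in initial treatment.

The standard calculation is therefore appropriate. First, select all cases meeting the shared definition over the same period, including those that begin and end on one date. Apply a single transfer rule, such as retaining all transferred inpatients. Second, divide the cases by sex and 5-year age group. Third, calculate each group's rate as D/N, where N is its number of cases and D its same-hospital deaths within 30 days. Fourth, multiply each rate by the group's proportion in a common reference population, such as both countries' cases combined, and sum the products for each country. Finally, divide one standardized rate by the other and calculate a confidence interval.

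With the supposed figures, the crude ratio is 10/8, or 1.25, and the standardized ratio is about 1.0. The confidence interval shows how large a difference remains plausible. Equal rates do not prove equal care, since severity and length of stay may differ.

The analyst should report the standardized rates with every stay included and conclude that the countries' differing age and sex distributions account for the crude gap.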